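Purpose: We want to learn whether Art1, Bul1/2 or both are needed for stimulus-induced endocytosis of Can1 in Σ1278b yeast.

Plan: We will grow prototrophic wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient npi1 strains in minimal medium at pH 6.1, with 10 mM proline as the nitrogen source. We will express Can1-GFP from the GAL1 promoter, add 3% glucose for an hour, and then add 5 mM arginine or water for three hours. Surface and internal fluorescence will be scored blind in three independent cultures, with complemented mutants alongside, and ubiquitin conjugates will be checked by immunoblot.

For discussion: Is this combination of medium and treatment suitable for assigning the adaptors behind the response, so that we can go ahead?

Proline is a poor nitrogen source, so in Σ1278b it should leave Can1 stable at the surface and the adaptors largely inactive until we stimulate them. Our prototrophs need no amino acid supplements that might trigger uptake signals early. The glucose hour limits newly made Can1-GFP, while the water control reveals any internalisation caused by the carbon switch itself.

Arginine then does two things. It shifts Can1 into a conformation that Art1 can recognise, and its uptake stimulates TORC1, which can release both Art1 and the Bul proteins from inhibition. Both routes therefore have a fair chance to act, although our assignment will apply to arginine and not necessarily to other stimuli.

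The weak point is scoring only after three hours. At 5 mM, arginine is far above the concentration needed to saturate Can1, and once wild-type cells have cleared their surface they cannot show any further response. A mutant working at a fraction of the rate can meanwhile catch up. If, for illustration, surface half-lives were 20 and 45 minutes, both strains would have lost over 90% by three hours, yet at 30 minutes they would retain about 35% and 63%. Prolonged arginine metabolism also improves the nitrogen supply, which could let a later Bul response cover for missing Art1. We might then call the adaptors interchangeable when one normally does most of the work. Complementation and the triple mutant would not expose that mistake.

Waiting could even invert the immunoblot result. Ubiquitin conjugates should rise early and then fall as Can1 is destroyed in the vacuole, so a slow mutant might show more of them at three hours than wild type does.

We can be fairly confident in the medium and the arginine dose, but should go ahead with the treatment sampled as a time course. We should image the same cultures at zero, 15, 30, 60 and 180 minutes, take the ubiquitin samples at zero and 15 minutes, and assign the adaptors from the rates of surface loss.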